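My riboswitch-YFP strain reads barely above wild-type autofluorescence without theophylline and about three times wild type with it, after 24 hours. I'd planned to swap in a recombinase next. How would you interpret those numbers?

Your switch works, with a low off state and modest output, but those numbers don't yet show that it's tight enough for a recombinase. The true induction is probably well above threefold, because autofluorescence has to be subtracted first. If wild type is 1, uninduced is 1.1 and induced is 3, that's about twentyfold, but an uninduced value of 1.2 halves it. So close to background, the ratio is very uncertain, and a weak, leaky switch can look tight.

The induced level may well be enough, since a recombinase needs little protein. Leak is the bigger concern, because recombination is permanent and expression too low to see with YFP can convert a culture over many generations. Riboswitch behavior also depends on the start of the coding sequence, so the numbers may shift after the swap.

I'd go ahead and build it, with two or three versions in parallel: the current one, one with a weaker promoter, and perhaps one with a degradation tag. Introduce the recombinase into the target strain last, and check fresh transformants by PCR for both unrecombined and recombined junctions. Then split cultures into 0, 0.5, 1 and 2 mM theophylline, sample at 24 and 48 hours, and passage the uninduced one for a week or two. Plate without inducer and score colonies to get the fraction switched. Freeze unswitched clones early.

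If you want a firmer YFP number first, run three biological replicates normalized to cell density, including wild type with theophylline and a solvent control if your stock is in DMSO. Flow cytometry is better still, as it shows whether all cells respond weakly or a few respond strongly.

If the recombinase switches without inducer in every version, put the riboswitch behind an inducible promoter so that both transcription and translation are controlled. If it's tight but slow, induce for longer before trying a stronger promoter. In Synechocystis, where there are many chromosome copies to convert, Ptrc with its 5′ UTR, the constant region and riboswitch B pairs a strong promoter with a tight switch, though you'd need to retest leak with your recombinase. For a one-time job such as marker removal, some leak hardly matters and your current design should do.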